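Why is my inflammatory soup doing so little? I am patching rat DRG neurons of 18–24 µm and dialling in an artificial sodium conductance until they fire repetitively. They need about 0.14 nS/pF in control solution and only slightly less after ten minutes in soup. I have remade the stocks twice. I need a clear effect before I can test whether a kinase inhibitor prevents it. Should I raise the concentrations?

Best answer: Change the cells first. Yours are already almost repetitive, so even good soup has little threshold to remove. Transiently firing neurons above 30 µm start further away, and you can expect them to lose about half or more. The supporting evidence is thin, so try a few with vehicle before adding inhibitor.

Titrate conductance until a rheobasic step yields more than three spikes, finding rheobase again in soup. Report control minus soup in nS/pF. If soup alone makes a cell repetitive, enter zero and keep it. Log ratios would lose exactly those strong responders.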